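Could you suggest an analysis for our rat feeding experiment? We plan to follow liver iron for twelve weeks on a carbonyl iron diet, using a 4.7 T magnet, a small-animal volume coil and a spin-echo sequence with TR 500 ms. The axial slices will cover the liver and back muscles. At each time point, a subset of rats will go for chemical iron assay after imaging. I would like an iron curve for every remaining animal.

Curves drawn straight from the liver/muscle ratio could be less precise than your images allow. In iron-loaded minipigs, on one 1.5 T body-coil system at least, that ratio fits biopsy iron worse than plain liver signal at TE 12 ms, TR 300–1000 ms and up to 34 mg/g dry tissue. Your species, field and coil all differ, so let your own rats settle the choice.

Hold gain and image scaling constant, and include a phantom in every session. On one slice, measure homogeneous liver and paraspinal muscle, with regions small enough to avoid a rat's vessels and organ edges.

Using assayed rats from several dates, regress ln(iron) first on mean liver signal and then on the ratio. Omit one rat entirely, refit both lines and predict its iron. Repeat for every rat and compare the errors.

If liver signal wins and the phantom is steady, draw your curves from liver signal. If the ratio ties or wins, or the two tissues brighten and dim together across dates, draw them from the ratio.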